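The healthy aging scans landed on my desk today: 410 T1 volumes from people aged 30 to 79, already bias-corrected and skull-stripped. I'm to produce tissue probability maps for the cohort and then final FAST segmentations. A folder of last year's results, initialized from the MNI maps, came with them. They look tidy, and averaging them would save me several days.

An error shared by every segmentation survives averaging, and MNI initialization alone can introduce one. That rules out last year's folder. I need a fresh FAST run without priors, whose partial volume maps I'll warp to decade templates and average tissue by tissue. Each participant then gets segmented again with their own decade's priors, passed through `-A` with the registration in `-a`. I mustn't forget `-P`, or the priors will only initialize the fit. Support at older ages is indirect, so I'll compare some held-out older brains with manual tracings.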